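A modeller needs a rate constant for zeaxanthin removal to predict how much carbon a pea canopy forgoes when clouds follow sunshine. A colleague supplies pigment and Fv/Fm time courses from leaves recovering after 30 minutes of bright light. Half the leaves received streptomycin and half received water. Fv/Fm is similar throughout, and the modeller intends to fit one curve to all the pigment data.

Leaves with the same Fv/Fm can epoxidise zeaxanthin at different rates when some contain streptomycin.

Question 1. How could pooling distort the carbon estimate?

The treated leaves may retain zeaxanthin longer, lowering the fitted constant. The simulated canopy would then dissipate energy for too long in shade, exaggerating lost carbon gain. The epoxidase's nuclear encoding is no safeguard, since the drug seems to act indirectly, possibly through blocked photosystem II repair.

Question 2. How should the constant be obtained?

Convert zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) to a de-epoxidation state using 100 × (Z + 0.5A)/(V + A + Z). Fit the decline separately for each treatment, and give the canopy model only the constant from the water group.

Question 3. How can the modeller tell whether the choice mattered?

She should check whether the curves peak together and then separate, perhaps by ten percentage points after four hours. That size rests on little evidence, so she should estimate her own gap and run the model with each constant to see how far the prediction moves.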